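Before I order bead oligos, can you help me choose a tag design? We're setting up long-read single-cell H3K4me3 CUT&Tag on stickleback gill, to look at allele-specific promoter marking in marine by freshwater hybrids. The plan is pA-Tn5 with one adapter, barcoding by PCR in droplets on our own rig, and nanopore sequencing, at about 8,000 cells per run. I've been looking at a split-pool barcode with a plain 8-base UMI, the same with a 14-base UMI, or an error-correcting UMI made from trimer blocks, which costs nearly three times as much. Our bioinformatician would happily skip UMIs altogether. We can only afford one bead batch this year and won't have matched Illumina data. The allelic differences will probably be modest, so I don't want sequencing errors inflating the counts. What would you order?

I'd order the split-pool barcode without a UMI. In droplet PCR, fresh primers can add new UMIs in later cycles, so one original fragment may acquire several. That inflates counts even with perfect sequencing, and neither 14 bases nor trimer blocks would fix it.

Instead, deduplicate by cell barcode, both Tn5 insertion sites and allele, allowing around 5 to 10 bases of slack for nanopore ends. A diploid cell has only one or two copies of each allele, so independent fragments will rarely share all of these. A UMI would earn its place if attached just once before amplification, or if you wanted the beads for RNA too, when I'd choose the plain 14-base version. With one Tn5 adapter, most reads tagged at both ends should carry the same barcode and UMI twice, probably because strands fold back and copy their own tag. The copies can correct each other's sequencing errors without trimer blocks, though you should measure how often they match on your rig.

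Spend the savings on barcodes and more fish. Three rounds of 96 give about 885,000 combinations, so roughly 1% of 8,000 cells would share a barcode. Keep an edit distance of at least five within each set, avoid homopolymers, and test a few soluble primers of the final design through to nanopore sequencing before committing.

For modest allelic differences, mapping bias deserves particular care. Align to both parental haplotypes or a SNP-masked reference, assign alleles from each duplicate family's consensus, and use hybrid genomic DNA to check the 50:50 baseline. Treat individual fish as your replicates.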